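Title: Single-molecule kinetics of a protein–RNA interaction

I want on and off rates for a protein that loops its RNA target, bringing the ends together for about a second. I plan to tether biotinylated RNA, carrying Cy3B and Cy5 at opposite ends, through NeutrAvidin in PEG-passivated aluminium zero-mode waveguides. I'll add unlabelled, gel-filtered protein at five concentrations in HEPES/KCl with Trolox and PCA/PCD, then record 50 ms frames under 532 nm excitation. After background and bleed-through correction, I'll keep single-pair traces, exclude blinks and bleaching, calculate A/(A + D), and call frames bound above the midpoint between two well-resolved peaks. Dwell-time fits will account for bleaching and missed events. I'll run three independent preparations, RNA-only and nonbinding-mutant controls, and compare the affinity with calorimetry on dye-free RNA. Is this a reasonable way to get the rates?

A bound state lasting about a second spans roughly twenty frames, so I see enough time resolution here. For exponential dwells, roughly five to ten percent of events would be shorter than one or two frames, which your missed-event correction can handle. Unbound dwells will shorten at high protein concentration, but the same correction applies.

The aluminium walls deserve more thought. Nearby metal changes excitation, emission and quenching differently for the two dyes, depending on where the RNA sits, so A/(A + D) is not a true transfer efficiency. That would matter if you wanted distances. You only need to assign frames to two states, and well-resolved peaks show that variation between waveguides is small relative to their separation. Shifting those peaks does not change when transitions happen, so the midpoint threshold should serve.

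Could a dark acceptor masquerade as dissociation? Trolox and oxygen scavenging suppress blinking and bleaching, you exclude those events, and your fits account for truncated traces. Protein binding might also alter dye brightness, but Cy3B is rigidified and largely escapes the enhancement seen with Cy3. Nuclease carried in with PCD would show as loss of doubly labelled molecules in the RNA-only control.

I also ask whether looping really reports binding. Spontaneous end closure would appear with RNA alone, and nonspecific protein effects with the mutant. If the protein bound first and looped slowly, or looped repeatedly during one visit, I would expect the apparent on rate to level off across your five concentrations, or the open dwells to show multiple components. Serious interference from dyes, tethering or protein adsorption should make the ratio of off to on rates disagree with the dissociation constant from dye-free calorimetry.

I am fairly confident that the risk of misleading rates is low, because each concern either leaves dwell times intact or would be exposed by a check you already include. I would go ahead as planned, taking the off rate from bound dwells and the on rate from the concentration series.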